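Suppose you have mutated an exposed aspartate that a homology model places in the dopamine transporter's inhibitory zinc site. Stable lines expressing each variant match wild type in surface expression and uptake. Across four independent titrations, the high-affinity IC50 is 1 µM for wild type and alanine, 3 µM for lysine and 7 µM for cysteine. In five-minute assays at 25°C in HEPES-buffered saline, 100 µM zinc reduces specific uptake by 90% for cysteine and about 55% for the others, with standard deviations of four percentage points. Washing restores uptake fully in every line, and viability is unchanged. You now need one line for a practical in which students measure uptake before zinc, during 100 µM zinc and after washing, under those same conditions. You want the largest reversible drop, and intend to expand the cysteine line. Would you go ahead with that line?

The cysteine line has the weakest apparent zinc affinity, so does 100 µM still fill its site? Treating the IC50 as a rough binding constant, I get about 93% occupancy for cysteine, 97% for lysine and 99% for wild type and alanine. All are close to saturation, and the sevenfold shift costs very little. Even if a student added only half the intended zinc, cysteine would stay near 88%. HEPES binds zinc weakly, so the buffer should not erode that margin much.

The IC50 also tells me only where inhibition is half complete, not how deep it eventually goes. A transporter with zinc bound can keep cycling at a reduced rate, and a substitution can change that rate separately from binding. The new thiol might alter how zinc is coordinated, or contribute to a second inhibitory interaction. A homology model cannot settle which, but the students' measurement doesn't depend on the answer. I already have the drop at their concentration, temperature and assay time, and 90% against 55% is a gap of 35 points with standard deviations of four. Picking the best of four lines would not produce that by chance.

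Could the extra drop be damage? An exposed cysteine can oxidize, and zinc can injure cells, but lasting modification or injury would leave uptake depressed after washing. Here it recovers fully and viability is unchanged. Nor is the large percentage a product of a feeble starting signal, since surface expression and uptake match wild type. The cysteine line therefore gives the largest absolute fall too. Its remaining 10% may be noisy in students' hands, but that would hardly obscure the contrast with the readings before and after.

I am unsure why cysteine deepens the inhibition, but confident that it will do so in the practical, because the class will repeat the conditions already tested in a stable line. Further experiments on the mechanism would take time without changing my choice. I would expand the cysteine line and run the practical as planned.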